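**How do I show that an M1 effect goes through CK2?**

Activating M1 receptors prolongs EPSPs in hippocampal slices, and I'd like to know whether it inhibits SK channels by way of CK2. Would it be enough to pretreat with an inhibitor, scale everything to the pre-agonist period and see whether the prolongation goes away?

No. In room-temperature CA1 recordings from juvenile rats, TBB and TMCB stretch out EPSPs by themselves, which your scaling would hide. TBB does it even with SK blocked. It can also make the agonist look inert while somatic SK current still drops by around half.

Different groups get different results, so first compare absolute decay times in inhibitor and vehicle, matching voltage and EPSP size. Unless the confidence interval excludes a meaningful shift, a vanished response is inconclusive.

Then go after the current. After at least an hour's pretreatment, use gramicidin perforated patch in 1 μM TTX plus 10 μM XE-991. Step from −50 to +10 mV for 100 ms and back, measuring tails at baseline, in agonist and in 100 nM apamin. Subtract what apamin leaves. If CK2 is needed, the agonist-to-baseline ratio should be nearer 1 with inhibitor than with vehicle.

That covers only the soma. If you care about synapses and your baseline has shifted, suppress CK2 some other way and check raw decay again.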